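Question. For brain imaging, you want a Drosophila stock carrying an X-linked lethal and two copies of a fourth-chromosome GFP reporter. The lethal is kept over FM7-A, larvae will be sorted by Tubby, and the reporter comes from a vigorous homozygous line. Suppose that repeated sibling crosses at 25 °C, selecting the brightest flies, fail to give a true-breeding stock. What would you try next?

Model answer. The obvious worry is that two copies of the insertion are harmful, but the donor line thrives with two.

The untested component is the standard stock, which has been treated as a neutral partner. A long-used tool can have shortcomings of its own, and these get charged to whatever is combined with it. Similarly, a legume mutant can seem to fail earlier in root nodule formation with a customary but mediocre bacterial partner, although the mechanism there is unknown.

Here the partner is the balancer. Blaming the reporter would mean discarding a good insertion, or wasting generations on further selection.

FM7-A is in fact an X;4 translocation. Its essential X tip and rDNA are carried on an unmarked fourth chromosome, so a balancer male with two reporter fourths lacks them and dies. The lethal kills the other males, leaving only fathers that carry a fourth without GFP.

I would rebalance the lethal over another X balancer, such as an FM7c with distinguishable fluorescence, and then make the reporter homozygous, which also eliminates the translocated fourth. If Tubby sorting is indispensable, I would supply the X tip separately with Dp(1;f)1187.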